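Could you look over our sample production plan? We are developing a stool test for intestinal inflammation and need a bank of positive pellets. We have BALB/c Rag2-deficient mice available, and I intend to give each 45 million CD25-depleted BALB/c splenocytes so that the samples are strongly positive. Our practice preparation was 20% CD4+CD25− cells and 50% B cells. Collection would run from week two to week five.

I would start at 15 million cells, because 45 million could fill your bank with negative samples. That dose contains 9 million conventional CD4 cells and over 22 million B cells. Roughly 6 million conventional cells, accompanied by B cells and the CD25−Foxp3+ cells that depletion misses, can rebuild enough regulatory T cells to prevent colitis.

1. Stain each preparation for CD4, CD25, Foxp3 and B220, and multiply each fraction by the viable cell total.
2. Target 3 million CD4+CD25− cells. At 20%, that means 15 million splenocytes. Should you need more T cells, remove the B cells first.
3. Try 15 and 45 million in a few mice each. These guide numbers rest on limited evidence from the C57BL/6 background and may differ in your strain and facility.
4. Check blood on days 14 and 28. A higher Foxp3+ share of CD4 cells hints at protection.
5. Examine colons around day 28, and label pellets by histology, since mice that gain weight can still have colitis.

Scale up whichever dose reliably inflames the colon.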